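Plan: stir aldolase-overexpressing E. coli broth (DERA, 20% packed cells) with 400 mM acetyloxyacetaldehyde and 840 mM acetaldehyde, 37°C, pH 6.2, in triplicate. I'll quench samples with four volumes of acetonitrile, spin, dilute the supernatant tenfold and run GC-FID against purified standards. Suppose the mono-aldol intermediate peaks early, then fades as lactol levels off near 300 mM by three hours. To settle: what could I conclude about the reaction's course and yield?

With 20% packed cells, material discarded in the pellet deserves consideration. However, the whole broth is quenched before spinning, and 80% acetonitrile disrupts membranes and precipitates the enzyme. The intermediate and lactol are small, neutral and soluble, so they should distribute through the liquid. The cells occupy only about 4% of the quenched volume, and liquid retained at the same concentration does not alter the supernatant reading. Hiding even 30 mM of product would require substantial selective binding, which is unlikely. Aldehydes can form adducts with protein, but this would mainly affect the substrate balance.

The early rise and subsequent fall of the mono-aldol, as lactol accumulates, support two sequential acetaldehyde additions, with cyclisation trapping the second adduct. Each lactol requires one acetyloxyacetaldehyde and two acetaldehydes, so the 400 mM acceptor is limiting and acetaldehyde is in 5% excess.

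After correction for the fiftyfold dilution, 300 mM lactol therefore represents an analytical yield of about 75%, incorporating about 600 of the 840 mM acetaldehyde, with net formation essentially finished by three hours. This is the yield in the broth before isolation. The plateau alone does not establish whether the remaining quarter reflects unreacted substrate or side products.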